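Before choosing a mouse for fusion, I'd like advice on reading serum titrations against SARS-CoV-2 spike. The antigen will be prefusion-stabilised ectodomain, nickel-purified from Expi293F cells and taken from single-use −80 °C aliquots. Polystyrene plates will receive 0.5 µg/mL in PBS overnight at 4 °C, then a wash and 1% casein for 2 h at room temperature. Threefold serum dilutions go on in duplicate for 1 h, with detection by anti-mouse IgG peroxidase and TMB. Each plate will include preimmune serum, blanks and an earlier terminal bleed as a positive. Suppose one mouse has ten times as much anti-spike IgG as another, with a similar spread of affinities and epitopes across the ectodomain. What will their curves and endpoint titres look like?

You should get two roughly parallel sigmoid curves against log dilution, with similar plateaus if both saturate, and the stronger serum displaced about tenfold towards higher dilution. That is just over two of your threefold steps.

Could the cold upset this? Stabilised spike ectodomain can lose some prefusion structure over days to weeks at 4 °C, but single-use frozen aliquots and one night of coating give limited exposure. More importantly, distorting the comparison would require one mouse to depend more than the other on the affected epitopes. These sera have similar epitope and affinity profiles and meet the same coated antigen, so any loss would reduce binding in about the same proportion for both.

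The tenfold separation therefore holds. With a common cutoff above the preimmune background, interpolated endpoints will differ about tenfold, while last-positive-well titres will usually differ ninefold and occasionally 27-fold. Dilute far enough for both curves to reach background, since the first wells may look equally strong, and choose the higher-titre mouse for fusion.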